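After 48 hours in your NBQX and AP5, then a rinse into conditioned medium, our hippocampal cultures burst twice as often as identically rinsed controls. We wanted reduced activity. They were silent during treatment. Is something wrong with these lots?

Your lots are almost certainly fine, since the cultures were silent during treatment. This looks like homeostatic plasticity. Over 48 hours of blockade, neurons add synaptic AMPA receptors and increase transmitter release and intrinsic excitability, so the network overshoots when the antagonists come off.

For reduced activity, take your measurements or harvest with the drugs still present. Typical concentrations are 10 µM NBQX and 50 µM D-AP5, included in every feed, rinse and recording solution. If you need fairly normal activity after washout, shorten the block to 30 to 60 minutes. If the full 48 hours matters, record at 1, 6, 24, 48 and 72 hours after rinsing. Bursting should drift back towards control levels over a few days.

Should you want quieter cultures that still fire, titrate NBQX alone from about 0.1 to 1 µM. Inducible Kir2.1 is an option when the assay must be free of antagonists, although any sustained suppression can provoke compensation.

To confirm the explanation, compare miniature EPSCs in TTX after washout, where larger amplitudes in treated cultures would indicate synaptic scaling. An easier check is to treat a sister culture for 30 minutes with the same lots, which should silence it with little overshoot afterwards.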